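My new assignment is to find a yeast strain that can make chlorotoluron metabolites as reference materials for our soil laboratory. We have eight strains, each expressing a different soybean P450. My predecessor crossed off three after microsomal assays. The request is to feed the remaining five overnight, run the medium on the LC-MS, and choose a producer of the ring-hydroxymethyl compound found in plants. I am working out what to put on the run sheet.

I should search for the alcohol, aldehyde and acid together, and feed all eight strains. Hydroxylating the ring methyl creates a primary alcohol, which can oxidize further overnight. Yeast reductases can turn aldehyde back into alcohol, but acid formation is effectively one-way, so an active strain might leave no alcohol to find.

Starting from protonated chlorotoluron at 213.079, I'll add 15.995, 13.979 and 29.974 to get 229.074, 227.058 and 243.053. With pinoxaden and CYP81s I would bet on the acid. Chlorotoluron can retain a detectable hydroxylated product, so here both remain candidates. I'll accept an acid only if it exceeds the empty-vector signal and its fragments fit.

I have little to go on for these particular enzymes. Samples at 1, 3, 6 and 24 hours should show whether the alcohol comes and goes, and when to harvest it.

The three rejected strains go back in because live cells can reveal activity that microsomes miss. The reverse also happens, so I'll call an enzyme inactive toward chlorotoluron only when both assays are negative.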